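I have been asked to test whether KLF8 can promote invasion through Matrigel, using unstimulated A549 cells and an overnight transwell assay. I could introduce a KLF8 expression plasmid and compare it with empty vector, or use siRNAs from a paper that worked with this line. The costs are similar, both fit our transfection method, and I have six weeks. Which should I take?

One route supplies its own protein, while the other assumes a supply on the strength of a publication. That assumption can survive routine validation even when false, because relative qPCR calls any starting signal one. With nothing much to remove, I would probably see unchanged invasion and wrongly discount KLF8, or spend weeks on an off-target effect.

As it happens, KLF8 mRNA is nearly absent from untreated A549, so siRNA is unlikely to tell me anything. I'll take the plasmid and confirm that it makes protein. That tests whether KLF8 can drive invasion, though not whether cells normally need it.

For that second question I'll pick a line from the controls of several unrelated RNA-seq studies, excluding those consistently under one part per million. No knockdown gets booked until raw Ct values and a validated antibody show clear expression in our stock.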